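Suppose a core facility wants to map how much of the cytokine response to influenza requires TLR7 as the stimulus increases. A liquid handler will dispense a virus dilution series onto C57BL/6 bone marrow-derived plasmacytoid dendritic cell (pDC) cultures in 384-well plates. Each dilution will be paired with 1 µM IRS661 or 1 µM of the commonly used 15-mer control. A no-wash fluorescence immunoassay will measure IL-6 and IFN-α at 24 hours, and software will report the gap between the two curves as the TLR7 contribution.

**1. IL-6 is being measured against the 15-mer. Why should that catch your eye?**

At this concentration, the 15-mer is a stimulus for these cultures. It produces strong IL-6 and moderate IFN-α release without virus, and it heightens the IL-6 response when virus is present. The software would count that extra cytokine as part of the virus's TLR7-dependent effect. Confirming that the oligo preserves virus-driven IFN-α would miss the problem, because that readout is scarcely affected at 1 µM.

**2. What should the facility do before running the series?**

It should begin with a scrambled IRS661 that has a complete phosphorothioate backbone, dosed at the same molarity as the inhibitor. In 129S7 cultures responding to virus, 1 µM of this scramble changes neither cytokine. Whether it beats the 15-mer side by side, or stays quiet in C57BL/6 or unstimulated cells, remains to be seen.

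A qualification plate should therefore carry vehicle, the 15-mer and the scramble at the working dose, each with and without virus. Any delivery reagent belongs in the virus-free wells too. IL-6, IFN-α and any other intended readout are measured at 24 hours and compared with vehicle.

An oligo that raises a readout must be replaced. One that lowers a readout can be replaced or retested alongside IRS661 with both doses reduced. If a new oligo is needed, two scrambles lacking the 5′ inhibitory motif, CpGs and guanine runs should go through the same plate. These are untested rules of thumb, and following them does not ensure inactivity.

**3. Why does the 15-mer stimulate, and does the answer change the plan?**

How it does so has not been worked out. The activity persists across suppliers and in certified endotoxin-free material, so repurchasing is not a reliable remedy. Cells other than pDCs may supply the IL-6, but the reference curve is distorted whichever cells make it. The facility should run the series only after a control has matched vehicle across the whole qualification plate.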